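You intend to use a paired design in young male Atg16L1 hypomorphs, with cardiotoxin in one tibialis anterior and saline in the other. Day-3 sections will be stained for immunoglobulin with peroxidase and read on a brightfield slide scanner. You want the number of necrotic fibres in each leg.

Ordinarily every brown fibre counts as dead, but here that probably includes survivors. Injured hypomorph muscle, unlike wild-type, shows widespread immunoglobulin and displaced dystrophin in otherwise normal fibres beyond the lesion. By day 6, that area lacks immunoglobulin and has regained membrane dystrophin, although these observations are purely qualitative.

Record normally sized and shaped brown fibres with peripheral nuclei and no infiltrate separately. Compare their region in additional day-6 mice against uninjured mutants. Call them necrotic only if excess small, centrally nucleated fibres and embryonic myosin reveal replacement.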